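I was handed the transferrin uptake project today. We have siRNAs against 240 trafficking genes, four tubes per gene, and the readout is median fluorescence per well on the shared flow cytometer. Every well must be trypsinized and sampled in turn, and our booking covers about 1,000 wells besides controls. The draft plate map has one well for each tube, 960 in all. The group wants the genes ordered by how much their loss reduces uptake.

What do I actually owe them? It is one number per gene. The draft spends nearly the whole booking on values I would immediately average, leaving no repeat or follow-up. Mixing a gene's four siRNAs can rank it just as reproducibly, perhaps because each sequence's off-target effects get diluted. Those effects arise in the cells, so using a cytometer shouldn't change the argument.

I'll combine them at 5 nM each, 20 nM total, and transfect twice independently. That takes 480 wells. For each plate, I'll take log2 fluorescence, subtract the library wells' median, and divide by 1.4826 times their median absolute deviation (MAD). That assumes most genes do little, which I must check in this set. Then I'll rank by each gene's mean score.

A third run would repeat the same sequence biases, so spare wells go to new siRNAs against the leaders, tested individually.

Labs disagree about pooling, so I'll also run a subset as duplicate singles and correlate both formats with another vendor's averaged siRNAs. I'll switch only if singles clearly win.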